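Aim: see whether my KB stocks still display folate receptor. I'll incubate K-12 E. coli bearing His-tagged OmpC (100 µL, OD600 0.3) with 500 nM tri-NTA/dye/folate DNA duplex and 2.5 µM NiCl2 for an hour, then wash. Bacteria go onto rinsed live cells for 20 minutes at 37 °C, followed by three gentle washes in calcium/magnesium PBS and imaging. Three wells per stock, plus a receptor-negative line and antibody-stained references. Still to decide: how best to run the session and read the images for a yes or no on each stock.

Your probe needs receptor that is both on the surface and unoccupied, so the culture medium matters. Ordinary RPMI and DMEM contain micromolar folic acid, while the receptor binds it at around nanomolar concentrations or below and releases it slowly. A rinse removes free folate but leaves much of the bound folate, which could weaken a positive stock's signal. KB cells normally carry abundant receptor and each bacterium offers many folates, so partial occupancy is tolerable, but it is best avoided before calling any stock negative.

The bacteria or their DNA coat could also stick independently of the receptor. To give a false yes, that would have to approach the heavy decoration expected on KB cells. This is unlikely with a negatively charged coat, 20 minutes of contact and three washes, and your receptor-negative line will reveal general stickiness. A folate competition well covers adhesion peculiar to KB cells, such as binding through fimbriae.

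The plan should give you a usable yes or no. Grow the stocks and references in folate-free medium with serum for several days, and image them at similar, subconfluent density. Use one freshly coated batch of bacteria, confirm that it is fluorescent, and apply it in folate-free buffer without EDTA or imidazole. Add a well per stock with excess free folic acid, roughly 100 µM, keep the washes identical, and image promptly at fixed settings. Choose fields in transmitted light and count fluorescent rods attached to healthy cells, ignoring those on bare surface or debris.

Call a stock positive when most cells carry bacteria well above the negative line and free folate brings the count towards background. Call it negative when counts match background while an antibody-positive reference binds well in the same session. If a stock stains with antibody but binds no bacteria, check folate occupancy and the probe before discarding it.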